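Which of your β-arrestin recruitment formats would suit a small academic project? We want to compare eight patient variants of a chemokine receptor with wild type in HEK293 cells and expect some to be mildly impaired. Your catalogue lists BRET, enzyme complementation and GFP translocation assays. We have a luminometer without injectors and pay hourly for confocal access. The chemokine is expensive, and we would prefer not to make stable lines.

I'd choose enzyme complementation, preferably a live-cell split-luciferase version supplied as plasmids. It works with transient transfection, needs no emission filters, and usually gives a signal that lasts long enough to add chemokine with a multichannel pipette. Check before ordering that the format lets you insert your own receptors.

Put the small fragment on the receptor's C terminus and the large one on β-arrestin2. Optimise with wild type first, using the least DNA that gives a solid response, since overexpression can hide mild defects. White half-area 96-well plates at about 50 µl per well will save chemokine. At 24 to 48 hours, add substrate, record a baseline, then stimulate and read for 30 minutes.

Run eight concentrations in duplicate, starting with roughly 0.1 to 300 nM, on three separate days. Include wild type and vehicle on every plate, and compare both EC50 and maximum response. Dilute the chemokine in 0.1% BSA to limit losses to plastic. Measure surface receptor by flow cytometry too, because poor trafficking can look like poor recruitment.

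BRET is a good alternative if your luminometer has suitable filters, as its ratio reduces well-to-well variation and helps confirm small differences. I'd reserve GFP translocation for following up an interesting variant, since nine sets of curves would be costly on the confocal.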